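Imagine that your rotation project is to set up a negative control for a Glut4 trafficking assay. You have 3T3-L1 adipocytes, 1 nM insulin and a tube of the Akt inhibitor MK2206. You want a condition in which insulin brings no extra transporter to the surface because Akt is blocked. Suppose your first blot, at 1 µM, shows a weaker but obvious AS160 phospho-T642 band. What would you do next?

Many of you want to add more drug. But you may be about to throw away a dose that already works. In these cells, MK2206 can abolish translocation and only partly reduce that band. We don't know why. There might be a threshold, or some of the signal might be background, or AS160 that has no say over Glut4. What you should remember is that a phosphorylated substrate doesn't prove the function is still running. Results aren't the same in every lab, either, so you check in your own dishes.

How? Above all, look at the transporter. Express HA-Glut4-GFP, and take away serum for two hours. Give vehicle or inhibitor for sixty minutes, starting with 0.01, 0.03, 0.1, 0.3, 1 and 3 µM. Then allow thirty minutes with or without insulin. Fix the cells and stain for HA, and don't permeabilize, because you want only the surface. Correct for background and measure HA over GFP in at least fifty cells per condition.

Alongside, blot a second set of dishes for phospho-T642 over total AS160, staying in the linear range. For both assays, subtract basal and ask what fraction of the vehicle response is left. If the band hangs on longer, dosing by blot gives you too much drug. If translocation hangs on longer, it gives you too little.

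Now, you wanted to say "because Akt is blocked." Up to 1 µM, the block in these cells does come from Akt inhibition, since the drug-resistant mutant Akt2-W80A restores translocation. Confirm that at your dose by electroporating 30 µg of mutant plasmid with 45 µg of reporter. It should rescue with drug and change nothing without it. If it doesn't rescue, check expression and try less drug. Above 1 µM, you can't assume the mutant resists.

So, if your two curves fall together, use the blot for everyday checks. If they separate, pick the lowest dose that brings translocation to basal, and let the band be.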